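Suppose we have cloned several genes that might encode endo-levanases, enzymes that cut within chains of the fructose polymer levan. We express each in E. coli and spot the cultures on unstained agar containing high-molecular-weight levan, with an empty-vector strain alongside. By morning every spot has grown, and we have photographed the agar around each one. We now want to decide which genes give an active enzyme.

A quick list of the spots with clear halos could leave out a highly active clone. Partly digested levan can make agar cloudier, so a working enzyme may announce itself with nothing but a turbid halo. Clearing probably comes later, when the longer fragments have also been cut.

So record turbid zones and clear zones in separate columns, and count either as a candidate positive. Then ask what has happened to the polymer. Cut plugs from under the growth, each zone, its border, distant agar and the empty-vector control. Melt them at 100°C and run 0.5 µL of each by silica thin-layer chromatography, beside levan, fructose, sucrose, 1-kestose and nystose.

Once you stain the sugars, intact levan appears at the origin. A ladder of oligosaccharides that is missing from distant and control plugs supports endo-cleavage.

The evidence for these appearances is narrow, and your enzyme or levan may behave differently. Check one pilot plate by chromatography before you settle how to score the rest.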